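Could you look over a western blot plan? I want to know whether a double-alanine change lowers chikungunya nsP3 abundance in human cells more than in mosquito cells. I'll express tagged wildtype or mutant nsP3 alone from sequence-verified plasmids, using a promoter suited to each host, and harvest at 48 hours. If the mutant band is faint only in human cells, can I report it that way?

Yes. A mutant that looks healthy in just one host needs its identity checked when it is carried on self-copying viral RNA, because wildtype genomes can overtake it. Your plasmids express nsP3 alone, with no viral polymerase to generate or enrich such genomes, so the band represents the protein you cloned.

Run independent transfections, keep exposures within the linear range, and normalise to total protein and a cotransfected marker. Calculate the mutant-to-wildtype ratio within each cell line, and report the abundance difference directly from those blots.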